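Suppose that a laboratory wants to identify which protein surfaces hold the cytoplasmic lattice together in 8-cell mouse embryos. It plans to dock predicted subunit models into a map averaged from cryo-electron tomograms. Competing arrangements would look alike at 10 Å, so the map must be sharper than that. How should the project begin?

Confident docking depends on abundant, clear particles, and intact embryos yield few lamellae. Dissociation yields more while preserving the lattice. Isolated blastomeres also vitrify reliably in 2.33% each of DMSO and ethylene glycol, roughly a third of the whole-embryo dose, and show stronger contrast. Reduced cryoprotectant is a plausible cause, though instruments and milling may explain much of the difference. Begin, therefore, by dissociating the embryos. Equilibrate the cells for 3 minutes at 1.75% each and 3 minutes at 2.33% each, plunge them well spaced, and use automated milling.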